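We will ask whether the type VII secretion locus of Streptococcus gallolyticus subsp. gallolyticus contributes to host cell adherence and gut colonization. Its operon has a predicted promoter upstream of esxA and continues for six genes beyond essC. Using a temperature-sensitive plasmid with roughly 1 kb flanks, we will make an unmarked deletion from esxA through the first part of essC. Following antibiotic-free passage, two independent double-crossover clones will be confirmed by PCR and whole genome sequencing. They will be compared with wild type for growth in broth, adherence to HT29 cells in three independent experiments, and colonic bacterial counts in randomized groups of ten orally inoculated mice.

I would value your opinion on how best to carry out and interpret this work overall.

Removing esxA and part of essC, which encodes the ATPase that drives export, should abolish secretion through this system. Two independent, sequenced clones make a secondary mutation an unlikely explanation for any shared phenotype.

Could the deletion also disturb the six downstream genes? It leaves no cassette or added terminator, and the predicted promoter lies upstream, so transcription should continue. More importantly, those genes belong to the operon being tested. Reduced expression would matter if you wanted to credit esxA or essC individually, but a phenotype arising that way would still show that the locus contributes. It does not threaten your question.

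In practice, keep the promoter intact when placing the junction, and confirm plasmid loss. For adherence, use matched growth phases and plated inocula, express bound bacteria as a fraction of input, and treat the three experiments as the replicates. For colonization, house strains separately with several cages each, fix sampling times in advance, and compare log counts per gram of colon, allowing for cage and the detection limit. Ten mice per group should reveal a large defect, although a modest one could be missed.

The design is sound, and I would proceed. If both clones grow normally in broth but adhere and colonize less well than wild type, you can conclude that the type VII secretion locus contributes to both HT29 adherence and colonization of the mouse colon.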